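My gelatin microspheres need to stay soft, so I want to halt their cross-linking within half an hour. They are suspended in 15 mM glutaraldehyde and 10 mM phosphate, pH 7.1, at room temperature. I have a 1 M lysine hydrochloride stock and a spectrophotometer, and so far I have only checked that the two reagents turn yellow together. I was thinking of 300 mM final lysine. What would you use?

Start nearer 50 mM. At 300 mM you also add substantial salt, which can slow the reaction even when final conversion is unchanged.

That starting point is provisional, so compare 20, 50, 100, 200 and 300 mM at pH 7.1 without spheres. Include 50 mM supplemented with 250 mM NaCl to see whether salt causes any lag. Track absorbance at 437 nm, and rank doses by their thirty-minute reading divided by the high doses' common 24-hour value. Expect roughly a quarter of the color still to come, so wash promptly and check that stiffening has stopped.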